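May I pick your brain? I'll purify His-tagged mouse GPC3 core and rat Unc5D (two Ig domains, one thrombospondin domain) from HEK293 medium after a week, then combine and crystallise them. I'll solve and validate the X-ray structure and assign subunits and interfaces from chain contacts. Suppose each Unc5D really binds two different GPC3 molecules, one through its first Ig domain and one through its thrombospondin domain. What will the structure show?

Let's follow the proteins from secretion. They spend up to a week in warm medium, so we might worry about clipping. Both are disulfide-stabilised extracellular proteins, though, and the usual furin cleavage of GPC3 leaves its pieces linked. We would need most Unc5D to lose a binding domain to erase the bridging, which is unlikely and would be obvious on a purification gel.

Now we mix and concentrate them. On your supposition, each Unc5D catches one GPC3 with Ig1 and another with its thrombospondin domain. If each GPC3 offers both sites, it also accepts two Unc5D molecules, so we build an assembly larger than a pair before crystals appear.

Next the molecules pack, acquiring extra neighbours. Could we mistake those contacts for an assembly? In general we could, but here both binding interactions are real by assumption. To change the answer, packing would have to displace them, whereas high protein concentration favours their occupancy and weak lattice contacts usually join complexes already formed. Any additional contacts, and the exact size in solution, would need support from a mass measurement or interface mutants.

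So we should see each Unc5D bridging two distinct GPC3 molecules through separate Ig1 and thrombospondin interfaces, most likely in a closed assembly with equal numbers of each protein. That could be 2:2 or a larger ring such as 4:4, since the bridging rule alone does not fix the count. We should include symmetry mates when listing contacts, because the asymmetric unit may contain only part of the complex.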